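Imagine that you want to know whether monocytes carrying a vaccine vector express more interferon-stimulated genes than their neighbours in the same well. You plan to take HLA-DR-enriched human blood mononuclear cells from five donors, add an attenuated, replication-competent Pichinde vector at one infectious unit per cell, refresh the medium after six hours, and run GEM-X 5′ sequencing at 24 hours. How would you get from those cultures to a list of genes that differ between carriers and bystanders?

Your whole gene list depends on labelling each monocyte as carrier or bystander. Many of you will reason that arenavirus RNA has no poly(A) tail, that the kit primes with oligo-dT, and that the labels therefore require a modified assay. Yet the standard kit detects this RNA. We don't know how it captures it, but under these conditions you can expect it in about a third of monocytes, with wide differences between donors. Custom primers might find more, but you can get both groups without them.

So first, grow a mock alongside each donor's exposed culture, make the libraries as supplied, and aim for 30,000 reads per cell or more.

Second, and this is the step you cannot skip, put the four viral genes and the transgene into the human reference. Leave them out and every cell looks like a bystander. Align the mocks to the same reference.

Third, identify cell types from host genes and mark any cell with a detected vector gene as positive. Work out positives over total cells for each donor and type.

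Fourth, check those labels. Mocks should be negative, but they never met the vector, so they cannot tell you about viral RNA floating in the suspension. For that, look at empty droplets and lymphocytes from the exposed wells. You expect about 1% or fewer of lymphocytes to be positive. If background is appreciable, try demanding more vector counts per cell.

Fifth, sum host gene counts separately for positive and negative monocytes from each exposed culture, and compare the two groups paired by donor.

Now, what have you compared? Your positives may be productively infected, abortively infected or holding engulfed particles, and your negatives may include missed infections. A claim about true infection rates would call for flow cytometry on a parallel aliquot. For today's question, use the standard libraries and present the genes as differing between monocytes with and without detected vector RNA.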